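Dear student,

A zebrafish biologist would naturally assume that intact-looking muscle is sound. Yet steroid-treated larvae can look normal until warmth sets them swimming, whereupon fibres detach. At rest, they probably pull too gently on the weakened tissue to tear it.

Biochemists meet something similar. A mutant DNA repair protein that fails in cells can work normally in a tube, then falter with a little extra salt that the normal protein tolerates. In each case, an undemanding test conceals a real liability. Now to your project.

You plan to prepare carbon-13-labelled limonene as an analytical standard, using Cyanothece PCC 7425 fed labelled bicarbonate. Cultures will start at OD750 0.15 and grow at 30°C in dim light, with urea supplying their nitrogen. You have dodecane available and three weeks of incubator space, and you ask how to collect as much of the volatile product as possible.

Any collecting liquid that touches cells is also a treatment, and its reputation for gentleness may hold only where it was earned. Dodecane corresponds to the steroid or mutation, nitrate medium to the forgiving test, and urea to the warmth or salt. The resemblance is one of pattern, since the mechanism here is unknown. And while those researchers want to provoke failure, you want to avoid wasting expensive label.

Although nearly harmless on nitrate, dodecane inhibits dilute urea cultures of this strain, losing you more limonene than prompt trapping saves. Start on 1 mM urea without solvent, add 20% dodecane at about 72 hours, and feed 1 mM urea roughly every four days, using carbon-13 urea throughout because the cells can also fix its carbon. Rehearse with unlabelled triplicates given immediate, delayed or no overlay, comparing growth and total recovery, and repeat that check whenever you change medium.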